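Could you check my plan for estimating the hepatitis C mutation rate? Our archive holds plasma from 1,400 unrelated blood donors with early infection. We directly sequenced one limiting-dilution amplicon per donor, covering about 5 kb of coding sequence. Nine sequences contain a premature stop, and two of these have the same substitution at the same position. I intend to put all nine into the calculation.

Go ahead and count all nine. Matching stops inflate a rate when they are descendants of one mutation within a host. Defective genomes can persist, probably by using proteins from intact genomes in the same cell, so such copies normally count once. You have only one genome from each unrelated donor, which means your matching pair represents two events.

Make the routine check for host editing, seen as excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. Those sites need their own rate only if you find that signal.

For each sequence, count the possible single-base substitutions that would create a stop, using the subtype consensus to infer the original codon wherever a stop is present. Sum over all 1,400 sequences to obtain T. Assuming equally likely substitutions, the rate per nucleotide per replication cycle is μ = 3N/T, with N = 9. Give an exact Poisson interval, which will extend roughly twofold either way.

The estimate probably still runs high, because any stop could predate the latest replication round or be a reverse transcription error.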